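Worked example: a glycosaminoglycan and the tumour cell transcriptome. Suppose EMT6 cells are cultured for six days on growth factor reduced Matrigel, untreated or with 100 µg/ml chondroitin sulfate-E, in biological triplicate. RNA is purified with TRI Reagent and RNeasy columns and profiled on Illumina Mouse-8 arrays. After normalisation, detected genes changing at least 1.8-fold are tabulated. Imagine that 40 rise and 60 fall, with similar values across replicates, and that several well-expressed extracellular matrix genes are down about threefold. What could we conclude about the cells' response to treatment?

Let's walk from the dish to the array and look for anything that treats the two groups differently. Matrigel contributes protein, residual growth factors and perhaps traces of mouse nucleic acid, but both groups get the same matrix, and living cells should supply nearly all the RNA. Phenol, guanidinium, chloroform and ethanol are also shared, and the column washes remove them.

The one material unique to the treated samples is CS-E. It is a polyanion, so some could follow RNA into the aqueous phase, survive the silica column and inhibit reverse transcription or amplification, as heparin can. How much would that matter? Most leaves with the medium, and purification should reduce the remainder. Substantial carryover would mainly lower labelled RNA yield and weaken signals broadly, with dim probes suffering most. To explain our result, it would have to depress a few well-expressed, functionally related transcripts threefold after normalisation while sparing nearly everything else. That is unlikely, and the routine yield and intensity records would help reveal it.

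Could the 1.8-fold cutoff simply be collecting noise? A cutoff alone gives no error rate, so some borderline entries may be wrong. However, we have restricted the list to detected genes, and the biological replicates agree. Threefold changes in strong signals lie well beyond ordinary array scatter. Probe-specific hybridisation biases largely cancel because we compare each probe with itself, although cross-hybridisation could blur which close relative has changed.

We can conclude that six days of CS-E treatment reproducibly changes the relative abundance of about 100 transcripts, roughly 40 up and 60 down, including a convincing reduction in several extracellular matrix transcripts. This describes the cultures' overall response, which may include secondary effects of altered growth or shape. It does not yet identify the signalling pathway or show that less matrix protein is made.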